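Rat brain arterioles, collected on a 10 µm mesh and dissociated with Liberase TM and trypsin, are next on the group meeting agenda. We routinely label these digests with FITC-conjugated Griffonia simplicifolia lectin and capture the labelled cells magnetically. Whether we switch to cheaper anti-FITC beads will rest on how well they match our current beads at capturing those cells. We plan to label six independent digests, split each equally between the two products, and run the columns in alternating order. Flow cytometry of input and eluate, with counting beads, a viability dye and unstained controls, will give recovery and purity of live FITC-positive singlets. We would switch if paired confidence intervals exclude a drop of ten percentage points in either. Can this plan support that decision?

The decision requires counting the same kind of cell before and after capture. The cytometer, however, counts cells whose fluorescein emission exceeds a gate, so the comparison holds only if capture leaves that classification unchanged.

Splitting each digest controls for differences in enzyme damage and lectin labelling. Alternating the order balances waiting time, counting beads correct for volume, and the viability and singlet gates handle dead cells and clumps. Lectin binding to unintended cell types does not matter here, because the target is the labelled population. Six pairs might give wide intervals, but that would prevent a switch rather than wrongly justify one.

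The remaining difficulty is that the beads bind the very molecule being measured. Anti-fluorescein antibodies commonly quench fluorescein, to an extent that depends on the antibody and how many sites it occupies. Occupancy is therefore the quantity to consider. Free antibody in excess can cover most of the dye, but these reagents are beads, and magnetic retention requires them to engage only a fraction of the label on a lectin-coated cell. The remainder still emits. Since the outcome is the number of cells above a gate, some dimming leaves the count essentially intact. Gross loss of signal would also be apparent without another reagent, because each eluate can be viewed beside its own input, the other product's eluate and an unstained control. Nothing described suggests such a loss in this routinely used preparation.

The identity of the labelled population is a separate matter. Laboratories disagree about whether this lectin marks endothelium or smooth muscle in such material, so lineage should be verified before the cells are given a biological name. The purchasing decision needs no such name, as it concerns only recovery and purity of live FITC-positive singlets drawn from a shared suspension.

Those are the quantities the experiment measures, with preparation and running order controlled. It should proceed unchanged, and the cheaper beads should be adopted if the paired intervals rule out a fall of ten percentage points in both measures.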